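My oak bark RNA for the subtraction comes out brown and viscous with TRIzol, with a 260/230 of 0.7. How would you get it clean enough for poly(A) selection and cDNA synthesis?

Switch to CTAB with LiCl precipitation, because TRIzol carries over bark polysaccharides and oxidized phenolics. Start from fresh tissue, as browning is largely irreversible.

1. Grind 1 g in liquid nitrogen. Add 15 mL of 65 °C buffer (2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA, fresh 2% mercaptoethanol) and incubate for 10 minutes.
2. Extract twice with chloroform:isoamyl alcohol (24:1).
3. Add a quarter volume of 10 M LiCl, leave overnight at 4 °C, and spin at 12,000 g for 30 minutes.
4. Wash with 70% ethanol, dissolve, treat with DNase and clean on a silica column.

Aim for colourless RNA with intact rRNA bands and 260/230 above 1.8. If it stays viscous, halve the tissue and repeat the LiCl step. Oligo(dT) magnetic beads tolerate residual polysaccharide better than cellulose columns.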